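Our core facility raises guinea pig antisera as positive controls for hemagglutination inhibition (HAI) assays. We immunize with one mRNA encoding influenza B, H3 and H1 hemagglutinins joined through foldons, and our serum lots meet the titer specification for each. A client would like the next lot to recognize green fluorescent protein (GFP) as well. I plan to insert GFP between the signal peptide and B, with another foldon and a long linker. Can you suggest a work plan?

Attach GFP at the C-terminus, leaving B hemagglutinin immediately behind the signal peptide. A domain placed in front can cut anti-B HAI titers and sometimes those against the next hemagglutinin, which could leave your lot below specification for two strains. The extra foldon and long linker are reasonable for joining GFP to H1, but you cannot count on them to protect B from an upstream partner. This guidance comes from sparse mouse evidence with other antigens, so first compare the new and existing constructs in guinea pigs, titrating against all three strains.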